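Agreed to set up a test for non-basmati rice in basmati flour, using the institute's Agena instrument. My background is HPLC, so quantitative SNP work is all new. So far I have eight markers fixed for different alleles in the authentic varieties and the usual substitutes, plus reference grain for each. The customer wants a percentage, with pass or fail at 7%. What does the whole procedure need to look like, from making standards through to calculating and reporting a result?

Calibrate with matrix-matched standards, as in HPLC. Verify the reference grains' genotypes, mill separately, and blend by weight at 0, 2, 5, 7, 10, 20 and 100% non-basmati. Extract standards and samples in duplicate from about 1 g, then run triplicate PCRs with 10 ng DNA, followed by phosphatase treatment, extension, desalting and spotting. Include blanks and an independent 7% control.

For each marker, divide the substitute allele's area by both alleles' total, and read the percentage from its own curve, which may bend. Average the markers, investigating disagreements, which can indicate an unexpected variety. If baseline noise scatters your 0% standard, try subtracting each peak's exported area uncertainty in all standards and samples, setting negatives to zero. This could erase weak real peaks, so check that 2% remains detectable.

Establish measurement uncertainty and quantification limit using blind blends across days and varieties. Report percentage by weight with expanded uncertainty, agreeing beforehand whether failure requires the whole interval to exceed 7%. Digital PCR can help with borderline results.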